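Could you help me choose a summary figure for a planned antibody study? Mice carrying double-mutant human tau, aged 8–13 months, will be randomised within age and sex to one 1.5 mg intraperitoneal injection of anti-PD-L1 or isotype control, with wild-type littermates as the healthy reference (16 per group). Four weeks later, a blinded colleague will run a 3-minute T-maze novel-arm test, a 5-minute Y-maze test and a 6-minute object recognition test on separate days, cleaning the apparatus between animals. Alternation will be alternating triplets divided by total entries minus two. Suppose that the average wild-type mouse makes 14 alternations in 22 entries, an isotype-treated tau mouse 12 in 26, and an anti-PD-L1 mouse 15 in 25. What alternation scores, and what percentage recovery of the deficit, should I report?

Let's put the denominators up first, since the first two entries cannot complete a triplet. For wild type we have 14 out of 20, or 70%. For isotype-treated tau mice we have 12 out of 24, or 50%. For anti-PD-L1 we have 15 out of 23, or 65.2%. The deficit is therefore 20 percentage points, and treatment restores 15.2 of them.

Could activity be misleading us? The tau mice make more entries, so raw alternation counts would wrongly place treated mice above wild type. Our denominator handles the extra opportunities. Hyperactivity could still affect how mice choose arms, but the two tau groups make 26 and 25 entries, a difference far too small to plausibly explain a 15-point gain.

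Next we should look at that 50%. A mouse choosing randomly between the two other arms scores 50%, so our isotype group sits at chance. The test may therefore be unable to register further impairment. That stops us from equating recovery of the score with a fraction of memory restored, but it does not undermine the improvement.

Finally, a ratio of average counts is not exactly the average of individual ratios. With twenty or so entries per mouse, the discrepancy should be small, but for the real figure we should score each animal first and then average.

So we report 70% for wild type, 50% for isotype and about 65% for anti-PD-L1, with recovery of 15.2 divided by 20, or about 76% of the Y-maze alternation deficit. For the figure, we show individual scores with group means and confidence intervals, a chance line at 50%, and total entries alongside. We give the 76% as a secondary summary with its own interval, since it depends on all three group means, and plot the T-maze and object recognition results separately.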